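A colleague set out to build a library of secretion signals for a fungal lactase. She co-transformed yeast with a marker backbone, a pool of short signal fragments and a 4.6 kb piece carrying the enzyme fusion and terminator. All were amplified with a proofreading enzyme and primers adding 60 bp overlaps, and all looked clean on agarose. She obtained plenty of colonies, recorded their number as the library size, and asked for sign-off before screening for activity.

I would hold the screen, because that count may include many plasmids with no lactase gene. A long PCR product can run normally while lacking the terminal bases needed for recombination, and a backbone that closes without it still supports growth.

She should first run PCR across all junctions in a sample of colonies. Repeated absence of both junctions around the long piece would single it out.

She should also dilute each purified fragment and re-amplify it with roughly 20-base primers placed at its outermost ends. The tailed primers would repair the defect and hide it. The run needs a no-template reaction and, if available, a confirmed clone. Failure of both clone and fragment means the assay is at fault. Failure of the fragment alone calls for a fresh preparation from the original template with a different polymerase, such as PrimeSTAR GXL. Usable overlaps are worth a modest loss of fidelity.

Once the new preparation passes, she can retransform and multiply the colony count by the fraction correctly assembled. The enzyme advice rests on limited evidence, so that fraction should decide whether it helped. Any hits should be sequenced.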